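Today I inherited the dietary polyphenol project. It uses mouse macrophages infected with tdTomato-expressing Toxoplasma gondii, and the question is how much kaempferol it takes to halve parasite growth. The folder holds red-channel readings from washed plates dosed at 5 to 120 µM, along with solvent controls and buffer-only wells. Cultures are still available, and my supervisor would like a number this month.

A quick fit could make kaempferol look weaker than it is. Flavonol aglycones at tens of micromolar can leave macrophages shining red despite washes and blank correction, and I would mistake that for Toxoplasma. I am extrapolating from sparse Leishmania evidence, so I will check washed, uninfected cells at each kaempferol dose and keep readings only where nothing extra appears. My number will come from Giemsa-stained slides, scoring 200–500 macrophages per culture. I will multiply percentage infected by mean parasites per infected cell, then fit the concentration that halves the solvent control's value.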